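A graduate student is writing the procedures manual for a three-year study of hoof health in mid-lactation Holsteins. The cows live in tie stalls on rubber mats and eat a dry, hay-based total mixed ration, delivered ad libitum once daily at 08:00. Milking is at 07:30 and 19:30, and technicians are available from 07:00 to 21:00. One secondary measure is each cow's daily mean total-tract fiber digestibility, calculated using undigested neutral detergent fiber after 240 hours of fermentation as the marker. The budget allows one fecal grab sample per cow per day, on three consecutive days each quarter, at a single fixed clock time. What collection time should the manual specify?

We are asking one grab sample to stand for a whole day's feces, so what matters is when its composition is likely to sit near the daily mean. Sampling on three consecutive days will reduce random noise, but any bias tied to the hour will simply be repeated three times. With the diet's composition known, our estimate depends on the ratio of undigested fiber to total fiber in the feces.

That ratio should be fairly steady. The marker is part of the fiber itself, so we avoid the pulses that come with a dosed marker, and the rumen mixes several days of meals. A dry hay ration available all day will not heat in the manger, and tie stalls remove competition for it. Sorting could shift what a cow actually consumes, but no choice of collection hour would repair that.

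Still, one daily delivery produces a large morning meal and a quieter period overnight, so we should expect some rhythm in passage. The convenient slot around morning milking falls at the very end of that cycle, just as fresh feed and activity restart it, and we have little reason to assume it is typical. None of this establishes that any other hour is typical. Would moving as far as possible from feeding help? If the morning is one extreme of a daily wave, half a day later may simply be the opposite extreme. We need the slope between them, and with many hours separating a meal from its feces, the timetable cannot tell us where that lies or which way each extreme errs.

That part has to be found by sampling around the clock. For tie-stall cows given a dry ration each morning, the usual pattern is an underestimate during the first four hours after feeding and an overestimate at ten to twelve hours. At about eight hours, a sample tends to resemble the whole day's composite. Support for this is modest, and pooling samples taken every few hours from several of our cows would reveal a mismatch.

We should specify 16:00, eight hours after feed delivery, on all three days of every quarter. Some offset may remain, but this hour carries less risk of systematic error than noon or either milking.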